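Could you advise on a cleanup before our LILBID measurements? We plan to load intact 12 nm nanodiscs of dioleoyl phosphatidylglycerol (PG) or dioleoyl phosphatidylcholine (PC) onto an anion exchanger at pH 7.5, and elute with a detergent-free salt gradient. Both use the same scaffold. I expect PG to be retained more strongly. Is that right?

Stripping lipid from the discs is little concern, as your buffers contain no detergent.

A similar prediction does go wrong in the spectrometer, where these two lipids remain on the scaffold in nearly equal numbers despite PG's charge. The proposed explanation is that the surface doing the holding mostly contacts tails.

Your column has no such contact. The tails are buried within whole discs, and the positively charged resin meets their exposed surfaces. Each PG adds a negative charge, whereas PC adds no net charge and the scaffold contributes equally to both. So yes, expect PG discs to need more salt. Run your ordinary gradient, follow absorbance at 280 nm, and collect the PG discs later than the PC discs.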